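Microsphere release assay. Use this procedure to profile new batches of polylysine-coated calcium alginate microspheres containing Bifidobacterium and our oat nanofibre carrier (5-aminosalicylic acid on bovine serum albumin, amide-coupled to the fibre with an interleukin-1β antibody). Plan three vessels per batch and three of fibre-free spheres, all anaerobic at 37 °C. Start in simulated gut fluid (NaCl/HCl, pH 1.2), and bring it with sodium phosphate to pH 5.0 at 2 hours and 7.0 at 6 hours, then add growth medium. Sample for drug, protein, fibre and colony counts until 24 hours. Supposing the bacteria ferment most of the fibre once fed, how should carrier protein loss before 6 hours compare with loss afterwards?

Let's imagine we blamed fermentation for protein loss that the fluid caused. Fibre-free spheres wouldn't warn us, because they have no fibre-bound protein to lose. Could the fluid cut the carrier? It contains no pepsin or pancreatic enzymes, and two hours at pH 1.2 and 37 °C hydrolyses very few amide bonds. Albumin will unfold and may shed some drug, but it stays tethered. Four hours at pH 5 is gentler still.

Could we instead be watching the spheres open? Acid displaces calcium, and sodium phosphate encourages swelling as the pH rises. However, alginate remains an insoluble acid gel at pH 1.2, and at pH 5 the network and polylysine coat should still retain most fibre-bound protein. Loosening matters mainly at pH 7, so it would add to the late loss. We would need bacteria-free spheres to assign fermentation its exact share.

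So we expect little carrier protein loss before 6 hours, mostly loosely adsorbed material, and much more afterwards as the fed bacteria consume the supporting fibre. We should subtract the fibre-free background, since medium and bacteria contribute to protein readings, and correct for the added volumes.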